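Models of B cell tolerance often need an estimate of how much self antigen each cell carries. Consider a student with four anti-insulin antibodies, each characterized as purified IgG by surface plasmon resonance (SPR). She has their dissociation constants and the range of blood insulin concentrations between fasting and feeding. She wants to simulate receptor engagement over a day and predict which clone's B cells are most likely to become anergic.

The simulation needs inputs measured on cells, because soluble affinities can misorder B cell receptors, even with monomeric antigen and equal receptor numbers. Express each clone as membrane immunoglobulin in B cells and gate on matched surface levels. Titrate insulin from physiological concentrations to saturation, dividing each background-subtracted signal by the saturated value. Then chase labeled insulin with excess unlabeled insulin to measure its half-life. Base the model on these measurements, remembering that washed cells report both binding and retention. Evidence for rank reversals is limited, so measure every clone instead of applying a correction factor.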